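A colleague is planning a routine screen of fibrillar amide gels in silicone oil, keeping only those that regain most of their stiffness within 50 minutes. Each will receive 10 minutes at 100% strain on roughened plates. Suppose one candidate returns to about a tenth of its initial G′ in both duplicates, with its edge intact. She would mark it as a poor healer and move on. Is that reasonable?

Yes. A second, harsher strain matters when a gel heals well after mild flow and faces rougher use, since nearly complete recovery at 100% can coexist with very little after prolonged shear at 700%.

This candidate would already have failed the gentle test. Its recovery, 100 × recovered G′ / initial G′, would be about 10%, reproduced on rough plates with a sound edge. There is no favourable result for a harsher run to overturn. She should record the value with its strain and timings, and drop the candidate.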